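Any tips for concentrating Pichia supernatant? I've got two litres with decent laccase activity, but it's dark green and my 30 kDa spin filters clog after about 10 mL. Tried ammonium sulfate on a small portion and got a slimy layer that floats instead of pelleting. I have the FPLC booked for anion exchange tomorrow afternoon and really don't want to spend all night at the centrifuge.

I'd skip concentrating and let the anion exchanger do it. Most fungal laccases are acidic and bind well from dilute solution if the salt is low. Your clogging and floating slime probably come from antifoam, lipids and yeast polysaccharides, so more spinning won't help much. The green colour is common in methanol-grown Pichia.

Today, adjust to your loading pH, usually 6 to 7 and at least a unit above the pI. Do this first because medium salts may precipitate. Spin at 10,000 g for 20 to 30 minutes, filter through glass fibre and then 0.45 µm PES, and keep it cold. Dilute a few millilitres to below about 5 mS/cm, mix with a little equilibrated Q resin, and assay the liquid with ABTS. If the activity disappears from solution, dilute the rest the same way.

The catch is loading time, since threefold dilution gives six litres, or ten hours at 10 mL/min. Load 20 to 50 mL of Q Sepharose Fast Flow overnight in the cold room with a peristaltic pump, making sure it can't run dry and saving the flow-through. Alternatively, gently stir in about 50 mL of resin for an hour and collect it on a sintered funnel. Wash with 20 mM Bis-Tris, elute with 0.3 to 0.5 M NaCl, and dialyse or desalt before tomorrow's gradient. This also spares your good column from the pigment, which sticks stubbornly.

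If you can borrow a tangential flow unit, use that instead, especially with high-salt fermentation medium or poor binding. A 10 kDa cassette of about 0.1 m² should get you to 100 to 200 mL and exchange the buffer in two or three hours.

Assay that floating layer before discarding it, as it may contain your enzyme. Chloride also inhibits laccase, so dilute or desalt salty fractions before judging recovery.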